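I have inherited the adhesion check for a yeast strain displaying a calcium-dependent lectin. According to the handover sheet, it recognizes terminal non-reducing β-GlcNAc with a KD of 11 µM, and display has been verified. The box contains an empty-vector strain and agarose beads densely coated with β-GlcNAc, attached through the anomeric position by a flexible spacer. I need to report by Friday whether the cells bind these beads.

I will compare the two strains directly on the beads as supplied, after rinsing off the preservative. With chitin beads I would first consider a partial chitinase digest, since their scarce, buried chain ends can leave this kind of lectin too few footholds. My beads already present many terminal sugars on spacers, in the right orientation. There is no shortage of ends and no chitin to cut.

I will stain the yeast, suspend them in medium with 10 mM CaCl₂, and combine cells and beads 3:1. Each 200 µL sample gets 1 mL medium, an inversion and two minutes of incubation. After another inversion and ten seconds of settling, I will pipette off the liquid, then repeat the wash.

About ten matched fields per strain should give me attached/(attached + free) among the remaining cells. I must avoid counting yeast aggregates as bead binding, and I will add a soluble GlcNAc competition tube. If the beads stay bare, I will report no adhesion under these conditions and check the lectin's activity.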